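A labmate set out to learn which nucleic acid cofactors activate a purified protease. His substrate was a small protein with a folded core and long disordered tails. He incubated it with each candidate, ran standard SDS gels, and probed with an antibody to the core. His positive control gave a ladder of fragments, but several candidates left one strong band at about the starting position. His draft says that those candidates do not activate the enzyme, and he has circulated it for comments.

The antibody recognizes the core, while the most accessible places to cut are in the tails. A molecule missing only a tail tip would give an equally strong band at nearly the same height. This matters because cofactors can change how far in a protease cuts. Short blunt DNA duplexes, for example, activate SPRTN mainly to take about 2 kDa off histone H1's C-terminus, leaving a product that can pass for intact protein. The positive control's ladder does not show that such trimming would be detected.

I would ask for the following work before accepting the negatives.

1. Place one dye on a cysteine at the outermost end of the preferentially cut tail, so that even slight trimming takes the signal out of the parent band. If he does not know which tail that is, he should label each end in separate preparations and compare them.
2. Clear out unattached dye, which could mask the released peptide, and purify any duplex cofactors.
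3. Collect a time course with controls that omit cofactor, omit protease or use catalytically dead protease. For SPRTN, suitable starting conditions are 2 µM enzyme, 1 µM H1, 2.7 µM oligonucleotide, 150 mM NaCl, pH 7.4 and 30°C for two hours.
4. Separate on a peptide-retaining gel such as Tris-Tricine, preserve the front, and record fluorescence along the full lane before staining.
5. Accept any product that builds up above the controls as activation, however small it is, and check that the parent declines with it.
6. Fit the parent's fluorescence, relative to time zero, to F(t) = P + (1 − P)exp(−kt), where P is the plateau. Order the cofactors by initial rate, k(1 − P), and describe fragment sizes and autocleavage separately.

His candidates may still prove inactive, since hidden trimming is only a possibility until tested. Either verdict should specify the cofactor's length and topology and the salt concentration.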